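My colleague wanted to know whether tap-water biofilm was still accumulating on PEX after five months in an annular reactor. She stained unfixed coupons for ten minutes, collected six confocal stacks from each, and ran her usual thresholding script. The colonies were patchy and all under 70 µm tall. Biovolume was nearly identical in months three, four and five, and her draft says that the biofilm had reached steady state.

Summing fluorescent voxels is standard, but it assumes that colonies light up all the way through. Colonies of this height can appear as shells, probably because dye enters poorly. The shortfall grows with the colonies, so continued accumulation can look like steady state. Switching to area coverage would not settle the matter.

She should first examine XZ and YZ cuts through each month's largest colonies. Where cores are dark, she should label biovolume a lower bound, fill the outlines slice by slice, and present both figures. The filled figure may include true voids and needs validation.

The decisive evidence must come from the same coupons she images. At the next few samplings, she should reserve half of each, recover its biofilm by sonicating, scraping and rinsing, and measure total cells, intact cells and intracellular ATP per square centimetre. Rising values alongside hollow colonies would point to undermeasurement, and she should report that rise. Stable values would support a plateau over those dates. For now, the draft should call the trend inconclusive.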